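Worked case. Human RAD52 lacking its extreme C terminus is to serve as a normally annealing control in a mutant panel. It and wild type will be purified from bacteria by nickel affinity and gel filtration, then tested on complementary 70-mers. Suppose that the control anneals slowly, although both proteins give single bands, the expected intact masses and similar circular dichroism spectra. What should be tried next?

Degradation or gross misfolding would be the customary suspects, but the masses and spectra argue against both. Those tests describe the individual chain, however, while the assay reports on complexes built from it. Sound subunits can join in more and less productive ways, and a sample with more of the latter looks like a damaged protein.

In RAD52, the alternatives are open and closed rings, which match in all three tests and can travel together through gel filtration. Closed rings can anneal less well and hold ssDNA about ten times more weakly. This deletion can raise their proportion while leaving its open rings competent. Taking the slow rate at face value could mean discarding a useful control, or giving the tail a direct role that it lacks. The explanation needs testing, because findings differ between laboratories and some preparations contain closed rings only.

The next step is to run both proteins on a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant, from 0.2 to 0.6 M NaCl. Identify the peaks by electron microscopy class averages. If both forms occur, hold the salt at the earlier, open peak for five column volumes before continuing, and gel-filter the pools separately. Repeat the assay with equal concentrations of open rings, starting below one per strand. If closure explains the defect, the rates should now agree, and the open pool can serve as the control.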